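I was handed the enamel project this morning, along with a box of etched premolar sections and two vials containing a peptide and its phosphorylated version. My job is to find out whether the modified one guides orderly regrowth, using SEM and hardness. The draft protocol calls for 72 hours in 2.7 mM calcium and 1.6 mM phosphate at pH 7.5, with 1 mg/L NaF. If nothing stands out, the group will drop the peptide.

The natural move is to run the draft as written, since concentrated buffer gives mineral quickly. But could I trust a negative? That much supersaturation probably causes spontaneous precipitation, which could litter every section with disordered crystals, fluoride notwithstanding. I might kill a useful peptide.

Above all, then, I need gentler deposition and about six days. I will use artificial saliva, log its composition, refresh it daily at 37 °C, and keep the draft buffer as a side comparison. Beforehand, I will incubate both without enamel for a day, checking for sediment and following extinction at 405 nm.

My bare and unmodified-peptide sections should collect little mineral. If everything crusts over, I will lower calcium, phosphate or pH and try again.

On days three and six, I will fracture sections and look for aligned crystals running on from the enamel. Hardness recovery will be (treated − etched)/(sound − etched). The timing has only narrow support, so a thin ordered layer unique to the modified peptide would tell me to keep incubating.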